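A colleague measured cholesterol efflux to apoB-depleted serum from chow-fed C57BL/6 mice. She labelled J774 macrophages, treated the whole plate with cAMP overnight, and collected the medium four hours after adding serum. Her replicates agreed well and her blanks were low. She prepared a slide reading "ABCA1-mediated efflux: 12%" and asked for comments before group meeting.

The slide should say "total efflux". With mouse serum, expect ABCA1 to account for only about 1 percentage point (0-2) of a 10-12% total, because mature HDL mostly uses other routes. Habits from human serum can inflate that share severalfold. She should call it unmeasured but probably small and, since that expectation is not widely tested, measure it. That means running each serum with and without cAMP, at least in triplicate, subtracting each condition's blank, and reporting treated minus untreated efflux beside both totals.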